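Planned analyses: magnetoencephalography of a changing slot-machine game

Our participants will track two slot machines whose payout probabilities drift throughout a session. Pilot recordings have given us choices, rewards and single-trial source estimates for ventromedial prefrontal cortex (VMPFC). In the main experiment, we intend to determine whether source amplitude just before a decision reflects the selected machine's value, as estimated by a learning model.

A run of payouts raises both a machine's estimated value and the player's confidence in selecting it. Either could drive VMPFC amplitude, so fitting value alone could exaggerate its role.

We will therefore ask on each trial, ahead of the outcome, how likely it is that the better machine was selected (50–100%). Ratings and chosen values, z-scored per participant and run, will compete in one linear model without orthogonalisation. We will test each slope against zero and compare them with a paired t-test. Only a surviving value slope will count as coding beyond confidence, although a null cannot exclude it.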